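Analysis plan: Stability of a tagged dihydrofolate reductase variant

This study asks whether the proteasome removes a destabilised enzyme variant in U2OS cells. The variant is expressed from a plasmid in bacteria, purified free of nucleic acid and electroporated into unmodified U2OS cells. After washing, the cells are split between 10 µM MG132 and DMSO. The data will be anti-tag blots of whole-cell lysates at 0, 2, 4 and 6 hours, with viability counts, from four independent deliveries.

Band intensity will be interpreted directly as protein remaining. When cells synthesise a protein from a transgene, prolonged high-dose MG132 can lower its mRNA and weaken the band, even with a constitutive promoter. Here the cells receive finished protein and have no template for it, so there is no synthesis to suppress and no transcript to measure.

We will quantify unsaturated bands, normalise them to total protein and express each as a fraction of its time-zero value. For each delivery and treatment, we will regress the natural logarithm of that fraction on time. The negative slope gives the loss constant k, and ln 2 / k gives the half-life, provided the decay is approximately exponential.

The primary outcome will be the paired difference in k between vehicle and MG132, with a 95% confidence interval across deliveries. Polyubiquitin accumulation will confirm inhibition, and viability will be reported for both arms. Slower loss with MG132 in viable cells, confirmed with epoxomicin, will be taken as support for proteasomal degradation.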